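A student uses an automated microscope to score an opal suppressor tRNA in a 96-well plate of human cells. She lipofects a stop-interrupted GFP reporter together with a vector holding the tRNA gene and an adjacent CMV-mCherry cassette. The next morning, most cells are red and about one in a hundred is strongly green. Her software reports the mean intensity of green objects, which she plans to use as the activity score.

**1. What could her score overlook?**

It ignores cells that never turn green. A strong Pol II cassette such as CMV-mCherry can reduce Pol III output from the same plasmid, making responding cells several times rarer. Those that still respond may be normally bright, and the red marker may look fine. She should divide green cells by all live cells and report intensity separately.

**2. How can she tell whether the vector is responsible?**

She should image wells given the tRNA alone, the combined vector, the two genes on separate plasmids, and the combined vector with CMV inactivated. Marker-only wells define background. All wells need the same reporter dose, matched plasmid copies and promoterless filler, with imaging early and at the endpoint. Recovery after inactivating CMV points to cassette activity rather than size. This check matters because the evidence is narrow and infers tRNA output from readthrough.

**3. If it is responsible, should she invert the marker?**

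No, because the loss occurs in both tandem and convergent arrangements. She should co-transfect mCherry separately and confirm that the green fraction recovers. If one plasmid is essential, she should test a weaker marker promoter.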